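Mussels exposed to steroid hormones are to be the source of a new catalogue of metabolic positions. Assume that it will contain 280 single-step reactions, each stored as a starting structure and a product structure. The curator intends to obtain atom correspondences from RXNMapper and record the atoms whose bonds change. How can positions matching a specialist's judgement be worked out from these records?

Each structure is drawn separately, so the correspondence between atoms must be inferred. A site is then a rule applied to that correspondence, which leaves two sources of error.

Take a hydroxylation. Overlaying the largest shared skeleton, the maximum common substructure (MCS), leaves one oxygen over, and its neighbour is the site. Pairing an old oxygen with the new one instead invents a bond change. Now take ester hydrolysis. Even a correct pairing changes several atoms, whereas an expert marks the carbonyl carbon. Chemical rules are therefore needed too.

In mammalian MetaQSAR records, exact agreement is about half with RXNMapper, two thirds with MCS or LocalMapper, and above 90% with MCS plus AutoSOM's rules. Those figures cannot simply be assigned to mussels, although a similar gap would distort the catalogue.

So run RXNMapper and MCS on about 100 pairs, including hydroxylations, and examine conflicting labels. Keep RXNMapper if conflicts are rare. Revise the rules if correct pairings yield wrong sites, and move to MCS if it repairs wrong pairings.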